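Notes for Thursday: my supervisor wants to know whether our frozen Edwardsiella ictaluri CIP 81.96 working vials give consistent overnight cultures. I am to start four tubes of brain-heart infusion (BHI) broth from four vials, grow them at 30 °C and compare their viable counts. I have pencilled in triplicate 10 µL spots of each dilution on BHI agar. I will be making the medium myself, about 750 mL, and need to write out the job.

The agar recipe is what decides whether I get an answer. Copying the broth recipe and adding agar seems natural, but CIP 81.96 grows in patches on plain BHI plates, and I can't compare four sets of patches. With bovine liver catalase at 100 U/mL, it forms colonies that I can count.

First comes the arithmetic. My 750 mL needs 75,000 units, which is 30 mg if the powder is 2,500 U/mg. I'll read the activity off our bottle before weighing.

Second, I'll autoclave the agar and bring it down to 45–50 °C in a water bath. Meanwhile I'll dissolve the enzyme and pass it through a sterile filter. I'll swirl it in, pour without delay and store the plates chilled and away from light.

Third, I'll start the four cultures in plain broth, since the strain grows perfectly well in that.

Fourth, I'll take each culture through tenfold dilutions, transferring 100 µL into 900 µL with a new tip each time. The triplicate spots must soak in before I invert the plates for a night at 30 °C.

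Fifth, I'll count the spots whose colonies stand apart, then return at 48 hours to add any slow ones. Should nothing be readable, I'll check surface moisture, whether I diluted far enough and whether the catalase still foams in hydrogen peroxide.

Finally, I'll calculate colony-forming units per millilitre for each tube as the average spot count multiplied by the dilution factor and divided by 0.01 mL. Some living cells could conceivably go uncounted even on this medium, so I'll name the agar beside the figures.

I'll get the catalase today and pour on Wednesday, making a single batch for all four cultures.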